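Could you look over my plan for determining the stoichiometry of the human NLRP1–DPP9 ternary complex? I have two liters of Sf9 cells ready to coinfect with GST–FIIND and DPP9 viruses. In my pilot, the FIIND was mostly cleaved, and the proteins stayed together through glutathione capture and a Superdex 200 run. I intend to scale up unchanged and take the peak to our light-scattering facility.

Add a third virus first, encoding SUMO fused directly to UPA at residue 1213. Endogenous proteases will liberate the free UPA that the ternary complex requires. Your FIIND cannot supply enough, because its halves remain locked together after cleavage. The pilot probably reflects weak binary binding, which falls apart during SEC–MALS and leaves DPP9 dimer at 190–200 kDa.

Inject at 0.5–1 mg/ml and fit the leading peak separately, expecting 250–265 kDa for one FIIND and one UPA per dimer. Experience elsewhere is mixed, so verify the difference against your two-virus material.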